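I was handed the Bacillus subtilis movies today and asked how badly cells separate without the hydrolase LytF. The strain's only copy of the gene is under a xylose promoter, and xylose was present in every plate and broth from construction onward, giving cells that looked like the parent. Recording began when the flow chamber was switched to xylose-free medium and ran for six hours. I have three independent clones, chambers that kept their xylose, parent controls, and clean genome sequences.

A quick number can make a hydrolase look less important than it is, if the cells have had time to adjust to its absence. An amidase deletion can become much milder over roughly five transfers with no suppressor showing in its genome. For a restreaked knockout, I would therefore want fresh isolates to set against their descendants.

How long have these cells lived without the enzyme, though? They had xylose throughout construction and storage, and they separated normally. The shortage begins on camera. There were no earlier transfers without LytF in which to adapt, so I have no reason to rebuild anything or run a passage series.

I will analyze the movies in the ordinary way. For each clone, I will measure elongation rate and cells per chain over time, keeping tangles in the tally. I will compare these with the xylose chambers and with the parent under the same medium switch. Existing protein takes time to dilute, so I will report the defect against time since withdrawal and call it a depletion phenotype.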